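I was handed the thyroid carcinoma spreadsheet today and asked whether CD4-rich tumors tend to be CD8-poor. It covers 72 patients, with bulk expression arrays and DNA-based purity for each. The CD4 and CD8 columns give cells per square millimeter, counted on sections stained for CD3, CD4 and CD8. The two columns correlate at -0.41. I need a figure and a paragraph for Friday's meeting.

The usual approach is to plot the columns and report their correlation, which has a flaw when both come from a linear-scale least squares fit to bulk expression. A few signature genes with enormous tumor values can dominate that fit and shift signal between the similar CD4 and CD8 references. With such estimates at -0.3 or below, I would remove the union of each tumor's highest signature gene and refit, repeating until the correlation cleared that threshold.

My columns, though, are counts of stained cells. The arrays played no part in producing them, so no transcript can have moved signal from one to the other through a fit. They are also densities per area, so nothing forces them to sum to one.

I will go ahead with the ordinary analysis. I will draw the scatterplot, look for stray points or poorly stained sections, and give the correlation with its confidence interval. The paragraph will say that CD4 and CD8 densities are moderately inversely related in these tumors, without claiming that either population suppresses the other.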